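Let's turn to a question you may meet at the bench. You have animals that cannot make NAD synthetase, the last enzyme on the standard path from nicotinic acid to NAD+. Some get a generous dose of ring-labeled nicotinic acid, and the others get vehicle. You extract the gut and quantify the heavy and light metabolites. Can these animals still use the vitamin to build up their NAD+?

Subtract the vehicle mean from the dosed mean for total NAD+, heavy plus light, in absolute amounts. Put a confidence interval on it. That is your test. Then do likewise for light NAD+ alone.

Why not just follow the heavy signal? Because BST1 can pull the heavy base off nicotinic acid riboside and attach ordinary nicotinamide. Your tracer delivers a ribose and leaves! If light NAD+ explains the gain, look for extra heavy nicotinic acid riboside and light nicotinamide riboside. Animal evidence is sparse, so without those, call the route unresolved.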